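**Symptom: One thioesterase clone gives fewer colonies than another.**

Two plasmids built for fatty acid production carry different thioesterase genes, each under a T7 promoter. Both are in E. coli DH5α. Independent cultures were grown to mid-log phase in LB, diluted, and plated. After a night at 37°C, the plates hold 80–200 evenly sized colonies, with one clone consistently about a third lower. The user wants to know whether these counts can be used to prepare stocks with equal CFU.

**Assessment:** Overnight counts can mislead when cells are stressed by a product they are making. Such cells may keep forming colonies for about five days, with delays that vary by strain, and their plates must be recounted until the numbers level off.

Here, however, the host is DH5α. It lacks T7 RNA polymerase, so neither thioesterase is appreciably expressed and the cells are not overproducing fatty acids. These are ordinary growing cultures of a cloning strain, and the uniform colonies fit that picture. There is no reason to extend the incubation.

**Action:** Accept the overnight counts. Calculate CFU/mL as colonies / (mL plated × fractional dilution), and average the independent cultures for each clone. For each stock, divide the desired CFU by the source culture's CFU/mL to find the volume needed, harvesting at the same optical density as the counted sample. A modest gap between clones can simply reflect their density at sampling.

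Revisit the counting time once the plasmids are moved into an expression host and production begins.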